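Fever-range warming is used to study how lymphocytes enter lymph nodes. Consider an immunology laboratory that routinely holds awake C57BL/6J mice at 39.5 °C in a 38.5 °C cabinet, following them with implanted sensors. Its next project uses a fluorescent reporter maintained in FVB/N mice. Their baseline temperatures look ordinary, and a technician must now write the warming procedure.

Cell counts obtained by copying the cabinet setting could attribute to fever what was really caused by overheating. Strains can need air temperatures about 5 °C apart: C58/J rests cooler than C57BL/6J, yet needs just 33.5 °C and passes 40 °C in a 38.5 °C cabinet. Baselines therefore offer no reassurance. Begin two or three FVB/N mice near 33.5 °C, reading every five minutes. Increase by 0.5–1 °C only when they level off below target. Turn down near 40 °C, and remove and cool any animal that is distressed or reaches 40.5 °C.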